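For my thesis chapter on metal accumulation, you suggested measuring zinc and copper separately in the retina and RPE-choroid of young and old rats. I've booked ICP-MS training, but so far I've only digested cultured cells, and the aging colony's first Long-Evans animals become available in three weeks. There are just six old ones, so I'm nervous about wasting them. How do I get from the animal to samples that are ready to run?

Dissect the eyes fresh, dry and weigh the tissues, then digest them in a small volume of nitric acid. Contamination is your main risk, so take two or three spare young rats through the whole process, including ICP-MS, before using any old ones.

1. Soak polypropylene tubes overnight in 10% trace metal grade nitric acid, rinse with ultrapure water, dry and preweigh. Use ceramic, plastic or titanium tools where possible, and rinse your gloves, which often shed zinc.
2. Alternate young and old animals at a consistent time of day. Enucleate immediately after euthanasia and keep the eyes cold, without fixative.
3. Under a dissecting scope, cut just behind the limbus and remove the cornea, lens and vitreous. Lift out the retina, snipping it at the optic nerve, then scrape RPE-choroid from the sclera with a clean tool. Record any pigment on the retina, because melanin is rich in metals. Samples can wait at minus 80 °C.
4. Dry at 60 °C to constant weight. Expect roughly 1 to 3 mg per retina and less for RPE-choroid, so book a microbalance.
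5. In a fume hood, add 100 µL of concentrated ultrapure nitric acid and leave overnight. Heat loosely capped at 80 to 90 °C for about two hours. Cool, add 50 µL of ultrapure 30% hydrogen peroxide and reheat until clear, repeating if pigment remains.
6. Dilute by weight to about 3 mL, giving roughly 2 to 3% acid, and match your standards to it. Measure copper 63 and 65 and zinc 66 in helium mode, with germanium or rhodium as internal standard.

Include at least three procedural blanks and a certified reference material, such as bovine liver, in each batch. Aim for 90 to 110% recovery and samples at ten times the blank. If single eyes achieve that in the pilot, keep each second eye's dissected tissues as insurance. Otherwise, pool both eyes within each rat, preserving your six independent replicates.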